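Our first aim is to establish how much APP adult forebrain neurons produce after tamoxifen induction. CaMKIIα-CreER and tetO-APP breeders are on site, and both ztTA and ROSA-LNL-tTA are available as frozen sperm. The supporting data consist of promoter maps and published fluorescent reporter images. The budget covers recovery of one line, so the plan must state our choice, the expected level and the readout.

We will recover ROSA-LNL-tTA and anticipate two to three times endogenous APP. Although ztTA has the stronger promoter and reporter record, it can yield no detectable transgene in this type of cross. That evidence is narrow, so we will test our complete combination before expansion, using about four mice per group and treating absent expression as a possible outcome. We will first score human APP by 6E10 against a positive lysate. We will then divide Y188 APP/GAPDH by the nontransgenic mean, reading 1 as no added protein.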